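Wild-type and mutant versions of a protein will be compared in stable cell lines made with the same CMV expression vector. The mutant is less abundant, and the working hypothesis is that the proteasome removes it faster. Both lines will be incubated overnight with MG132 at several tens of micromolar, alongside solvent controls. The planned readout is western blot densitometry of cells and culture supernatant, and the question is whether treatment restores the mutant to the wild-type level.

Rescue will be judged only after synthesis has been checked in each line. Sharing a CMV promoter does not shield either transcript from lengthy, concentrated MG132. Both proteins could fall severalfold in cells and supernatant, making a true substrate appear unrescued.

1. Each blotted condition will have matched RT-qPCR, with DNase treatment, controls lacking reverse transcriptase and references validated at equal RNA input. Transcript change will be expressed as 2^(−ΔΔCt) against solvent.
2. A pilot spanning 1–10 µM and 2–8 hours will identify the least exposure that accumulates polyubiquitin while maintaining mRNA and viability. That exposure will replace the overnight one.
3. Densitometry will include the insoluble pellet to detect redistribution.
4. Parallel losses of mRNA and protein will neither support nor reject the hypothesis. A short chase with MG132 and, separately, epoxomicin will then compare turnover.
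5. An unrelated reporter in the same vector will flag promoter-level or global effects.

Transcript loss is only sparsely documented, and MG132 sometimes increases CMV expression, so neither direction will be assumed.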